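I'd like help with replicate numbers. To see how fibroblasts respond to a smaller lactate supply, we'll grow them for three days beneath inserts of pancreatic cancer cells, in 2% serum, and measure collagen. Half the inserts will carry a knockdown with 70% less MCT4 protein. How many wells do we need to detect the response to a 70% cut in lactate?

Your effect size assumes that delivery shrinks along with the number of exits. But a product that keeps being made accumulates until each remaining exit carries more. The knockdown cells may therefore hold more lactate and secrete almost as much, leaving you to conclude that fibroblasts ignore a change they never experienced. Extra wells cannot repair that.

This compensation occurs in pancreatic lines, but results elsewhere vary, so run a pilot. Follow lactate output for about 16 hours in well-buffered medium, and compare the late slopes with permeability, measured by washout after a 30 mM lactate load. Repeat on day three, since another transporter isoform may take over. Track intracellular pH too, because a 0.1-unit fall can itself remove about 20% of flux. Base your replicate calculation on the sustained difference in lactate that you actually find.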